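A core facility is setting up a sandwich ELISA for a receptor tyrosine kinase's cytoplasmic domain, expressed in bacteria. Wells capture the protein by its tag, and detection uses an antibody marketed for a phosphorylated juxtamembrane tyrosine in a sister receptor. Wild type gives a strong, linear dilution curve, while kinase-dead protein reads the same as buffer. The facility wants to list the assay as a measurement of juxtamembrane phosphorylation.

**1. What do these wells establish?**

They support tyrosine autophosphorylation somewhere on the captured domain. Disabling catalysis removes all such phosphates together, so an antibody binding other phosphotyrosines would produce the same curves. Linearity, a conserved epitope and supplier citations cannot locate the phosphate.

**2. Which wells are missing?**

The plate needs protein with the juxtamembrane tyrosine changed to phenylalanine, produced under the same conditions as the other two. Read all three in parallel wells with the detection antibody, a general phosphotyrosine antibody and a total-receptor antibody. Remove the kinase-dead background and divide by total receptor, skipping samples with barely detectable capture.

**3. When is the proposed listing justified?**

It is justified when the new mutant falls to background with the detection antibody yet retains phosphotyrosine elsewhere. Persistent detection means the assay is not site-specific, and the difference from wild type cannot give occupancy because activity may have changed. Loss of both signals could mean an inactive mutant, which calls for tandem mass spectrometry. Meanwhile, list it as a tyrosine autophosphorylation assay.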